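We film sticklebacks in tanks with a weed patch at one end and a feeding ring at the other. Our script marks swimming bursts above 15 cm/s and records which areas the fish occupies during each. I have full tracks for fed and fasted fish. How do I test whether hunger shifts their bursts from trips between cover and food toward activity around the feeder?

Add about one second of track to each end of every burst before deciding where the fish went. A fish can ease out of the weeds, surge briefly and glide to a halt, with only the surge exceeding 15 cm/s. Your script could then record a complete trip as activity at the feeder.

After merging fragments of single movements, score each burst with and without the added track as weeds, feeder, both or neither. Keep the visit order for direction, and use the unpadded bursts for counts and kinematics. For each version, fit log[P(category)/P(neither)] = feeding group + fish-specific intercept, and report predicted probabilities. A feeder-only difference that vanishes with padding may reflect where the fish speed up along a shared route.

The best margin for sticklebacks is uncertain. Check on speed traces and video when the glide ends, then try half and double your choice. Flag overlapping bursts, and compare with equally long burst-free stretches matched for fish, trial period and starting area, because longer stretches naturally reach more areas.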